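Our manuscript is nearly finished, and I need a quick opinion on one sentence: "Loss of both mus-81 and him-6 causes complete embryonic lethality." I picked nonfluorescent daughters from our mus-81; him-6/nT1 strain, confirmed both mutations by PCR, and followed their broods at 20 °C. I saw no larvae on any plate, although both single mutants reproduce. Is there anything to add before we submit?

Hold that sentence. Having an nT1 mother can make these homozygotes' progeny look entirely inviable, and neither PCR nor extra broods would reveal it. Rebuild the strain as mus-81/hT2; him-6, then measure hatching from the non-green daughters of green mothers. You will probably see just under a fifth hatch. This effect is unexplained and thinly documented, so check it with a second allele and by growing and genotyping an unbalanced line. Meanwhile, write only that no eggs hatched from nT1-derived homozygotes and that the balancer may contribute.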